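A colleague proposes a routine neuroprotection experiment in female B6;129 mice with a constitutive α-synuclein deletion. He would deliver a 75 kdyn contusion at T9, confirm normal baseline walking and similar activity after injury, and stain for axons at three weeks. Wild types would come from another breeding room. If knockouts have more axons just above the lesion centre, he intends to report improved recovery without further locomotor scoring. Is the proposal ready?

It needs revision, because the expected staining would lead him to the wrong claim. These knockouts do retain more axons there after this contusion, but their walking is about two points worse than that of controls on the nine-point Basso Mouse Scale. The deficit lasts at least about three weeks. Both of his safeguards miss it, since baseline scores and time spent moving match controls.

He should keep the staining, switch to wild-type littermates to control for genetic background, and add blinded scoring without drugs on days 7 and 14. Should the genotypes score alike, routine scoring is enough.

Should knockouts do worse, he can test what ability remains. After scoring, he should inject both groups intraperitoneally with 1 mg/kg of the D1/D5 dopamine agonist SKF-81297, wait 15 minutes and score blind again. He should record stepping on the soles (at least 4) and check movement time for general stimulation. The short-lived improvement this produces in knockouts falls short of proving inadequate dopamine signalling.

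I would approve the amended proposal, with any recovery claim resting on the unmedicated scores.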